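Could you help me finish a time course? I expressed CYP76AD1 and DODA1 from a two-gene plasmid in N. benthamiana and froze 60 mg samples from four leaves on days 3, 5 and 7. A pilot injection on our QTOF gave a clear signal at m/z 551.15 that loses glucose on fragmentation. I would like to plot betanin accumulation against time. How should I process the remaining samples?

Settle the peak's identity before plotting, because it is more likely gomphrenin I. Your plasmid leaves glucosylation to the host, which probably modifies betanidin at position 6 instead of position 5. Both products give m/z 551.15, fragment to 389 and absorb near 538 nm, so you need retention times.

1. Get both standards. Gomphrenin I can be isolated from Gomphrena globosa flowers, and beetroot extract locates betanin and isobetanin.
2. Grind each sample frozen and extract on ice in 600 microliters of 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid.
3. Run a C18 gradient of 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, checking that the standards resolve.
4. Match retention times, then add each standard to a separate aliquot. A match gives one taller, unsplit peak.
5. Integrate the isomers separately for every leaf and day, since their proportions vary.

Support for gomphrenin I is still slim, so let these runs decide your axis label. If you need betanin itself, add a 5-O-glucosyltransferase.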